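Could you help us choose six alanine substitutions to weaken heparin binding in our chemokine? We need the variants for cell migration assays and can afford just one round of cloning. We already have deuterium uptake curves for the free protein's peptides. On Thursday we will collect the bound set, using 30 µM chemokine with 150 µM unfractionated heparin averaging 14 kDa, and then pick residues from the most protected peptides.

Change Thursday's mixture before choosing residues. Long chains gather several proteins each, and even equimolar heparin can protect everything and wreck coverage, leaving nothing to rank.

Start at five chemokines per chain, meaning 6 µM heparin, with 15 µM and zero alongside. Label each, including a point at 30 seconds or earlier. Use the lowest dose giving repeatable local protection with good coverage, increasing gradually if none appears. Mutate exposed basic residues in regions that respond first and then strengthen.

This ratio has not worked everywhere, so check those runs before ordering primers.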